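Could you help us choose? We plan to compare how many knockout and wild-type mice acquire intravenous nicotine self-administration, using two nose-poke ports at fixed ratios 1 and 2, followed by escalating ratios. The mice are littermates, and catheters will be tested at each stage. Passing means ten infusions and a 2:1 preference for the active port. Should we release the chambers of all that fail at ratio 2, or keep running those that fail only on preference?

Blocked catheters are the usual worry, but your repeated tests cover that. I'm more concerned that the first option gives a possibly impaired group a single early chance to qualify. Until enough time passes, a delayed response and an absent one look alike. Plant scientists meet this when leaves engineered to make a bioplastic are harvested as fluorescent reporters peak: the polymer builds up later, so working constructs seem dead.

Your early harvest would be the preference test. Rats can take substantial nicotine at low ratios without discriminating, probably because unselective responding pays well enough, and then discriminate as the price rises. I can only suspect this in mice, but if your knockouts are slower, dropping them would exaggerate any deficit in acquisition.

Take the second option, and change the intake rule too, since mice might earn ten infusions without any drug. Run saline mice of each genotype concurrently, with identical cues. Require intake above the upper 95% confidence limit of their mean over the same three sessions. Mice that clear it enter escalation, and those reaching 2:1 within a window fixed beforehand count as late acquirers. Report each genotype's proportion with and without them, which should show whether delay explains any gap.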